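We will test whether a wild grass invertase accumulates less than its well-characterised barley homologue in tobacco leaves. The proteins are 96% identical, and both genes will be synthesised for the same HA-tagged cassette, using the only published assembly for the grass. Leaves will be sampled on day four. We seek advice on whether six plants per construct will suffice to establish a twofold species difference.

Review: Every replicate of the grass construct descends from one unconfirmed sequence. Replication averages out what varies between samples, but a fault in their shared starting information recurs in all of them. Should the assembly misstate a few important residues, all six plants could give weak bands, and more plants would only make a false species difference more significant.

The grass record may be sound, as most are. However, in the RefSeq glycoprotein H of rhesus lymphocryptovirus, a likely assembly error near residue 614 removes a cysteine without breaking the frame, and expression falls severely. High identity and a common cassette cannot exclude such a defect.

Please settle the sequence before the sample size. Sequence the gene afresh from the same grass accession, and compare the two translations with several plant invertases at every position. Build the version favoured by the reads and by conservation. Then run a pilot beside barley, including both grass versions if they differ, and use its plant-to-plant variance to set the number of replicates.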